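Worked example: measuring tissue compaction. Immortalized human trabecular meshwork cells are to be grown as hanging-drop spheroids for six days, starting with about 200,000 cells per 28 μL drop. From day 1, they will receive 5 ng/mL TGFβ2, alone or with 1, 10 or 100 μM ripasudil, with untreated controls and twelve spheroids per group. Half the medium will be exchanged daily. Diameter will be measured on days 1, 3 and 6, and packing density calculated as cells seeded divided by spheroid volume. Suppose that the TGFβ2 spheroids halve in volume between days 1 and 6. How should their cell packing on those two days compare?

The obvious reading is that packing doubles. Dividing 200,000 cells by half the volume gives twice the density, and the diameter needs to fall by only about 21% to produce that change. This would fit the tendency of TGFβ2 to make trabecular meshwork cells more contractile.

However, the numerator is the number of cells seeded, so the calculation assumes that the spheroid contains the same number on both days. That is doubtful here. At roughly 2 pL per cell, 200,000 cells form a ball approaching 1 mm across, whereas oxygen typically penetrates only about 100 to 200 μm into dense tissue. They also share just 28 μL of medium, only half of which is replaced daily. Substantial death in the core is likely, loose cells can be lost during feeding, and immortalized cells near the surface may keep dividing.

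These changes could be as large as the effect being measured. If half the cells were lost, halving the volume would leave packing unchanged. If a quarter were lost, packing would rise 1.5-fold. Untreated controls cannot resolve this, because they do not reveal how many cells remain in the treated spheroids.

The calculated index will therefore double, but it merely restates the volume change, and true packing cannot be assumed to have doubled. To compare the two days, count viable cells from parallel dissociated spheroids, or intact nuclei per unit volume in sections, at each time point.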